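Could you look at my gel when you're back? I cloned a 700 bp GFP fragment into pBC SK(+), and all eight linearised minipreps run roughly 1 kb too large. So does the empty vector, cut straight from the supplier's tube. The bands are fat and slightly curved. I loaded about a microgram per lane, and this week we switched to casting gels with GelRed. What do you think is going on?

My best bet is that the GelRed and heavy loading are distorting migration, and your plasmids are fine. GelRed is a bulky dye, and when cast into the gel it can slow DNA by an amount that depends on how much is in the band. A microgram in one band is far too much, and typically gives the fat, curved, apparently oversized bands you describe. The supplier's vector shifting too is the giveaway, since your cloning can't have affected it.

Rerun the same digests at about 50 ng per lane on 0.8 to 1% agarose at around 5 V/cm. Include the cut empty vector, and use a half to a fifth of your usual ladder, since that distorts too. The vector should run at 3.4 kb and the clones at about 4.1 kb. If the sizes are still off, run a gel without dye and stain it afterwards in 3× GelRed for about 30 minutes. That removes any effect on migration, and is what I'd do routinely for accurate sizing or heavy preparative loads.

If the shift survives post-staining, the next suspects are enzyme remaining bound to the DNA and salt from the digest. Loading dye containing SDS, with 10 minutes at 65°C, deals with the first, and a column cleanup deals with both. Check that you're reading the ladder against the right chart, too.

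In the meantime, compare the lanes on the gel you have. If the clones run above the similarly loaded empty vector, they probably all carry the insert. To confirm, cut two or three with enzymes flanking it and look for 3.4 kb plus 700 bp. Load about 150 to 200 ng for this, because the insert is only a sixth of the mass. Then sequence one with M13 forward and reverse primers to check the orientation and junctions. I wouldn't redo any cloning on the strength of this gel.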